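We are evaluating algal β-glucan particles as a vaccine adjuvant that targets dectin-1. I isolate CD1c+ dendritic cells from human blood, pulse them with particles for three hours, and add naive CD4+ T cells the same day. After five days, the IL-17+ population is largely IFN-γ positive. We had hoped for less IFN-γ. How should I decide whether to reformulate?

The usual first move is to titrate the particles and recruit more donors. Neither tests the three-hour pulse, which would bias every well alike. Dendritic cells can need many hours after dectin-1 engagement to activate TGF-β, and T cells that start without it tend to co-produce IFN-γ.

Keep your formulation for now. From each donor, prepare unstimulated, 3 h and 48 h dendritic cells, checking viability. Culture them 1:1 with naive T cells for five days, with a duplicate 3 h set containing active TGF-β1 at 20 ng/ml. After restimulation, record both IL-17+ frequency and the IFN-γ+ share within that gate, since the share can move alone.

If the long pulse and the added cytokine both remove most co-production, your present data give no reason to reformulate. If it persists at 48 h, examine type I interferon, as either blocked signaling or excess IFN-β prevents TGF-β activation.

These timings come from monocyte-derived cells with other stimuli, so establish your own using TGF-β reporter cells. An ELISA on acid-treated supernatant measures total TGF-β and will miss the activation.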